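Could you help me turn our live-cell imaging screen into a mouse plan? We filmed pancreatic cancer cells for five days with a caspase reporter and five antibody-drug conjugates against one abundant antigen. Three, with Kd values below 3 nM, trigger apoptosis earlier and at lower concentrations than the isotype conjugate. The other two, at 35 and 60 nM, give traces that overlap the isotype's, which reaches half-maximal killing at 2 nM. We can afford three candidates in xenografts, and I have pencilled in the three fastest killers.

Keep a place for a moderate binder. Occupancy is roughly C/(C + Kd), so at 2 nM your weaker pair occupy only about 5% and 3% of their target. Nonspecific uptake or free payload kills the cells before targeting can show, however often you image them. In tumors, these two may do better, because tight binders tend to be trapped near vessels and cleared faster.

1. Qualify all five on internalization, conjugate quality and specific cell binding after conjugation, titrating well above Kd.
2. From those that pass, pick three spanning affinities and epitopes, without requiring separation from isotype.
3. Dose mice equimolarly at matched drug loading, including the isotype conjugate. Step down about threefold until candidates separate, since high doses hide differences.
4. Follow regrowth for six to seven weeks.
5. Stain tumors for human IgG at 24–72 hours, and measure circulating antibody for at least three weeks to catch late clearance.
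6. Select on lasting low-dose control and tolerability.

Evidence for the moderate binder's advantage is narrow, so let your low-dose groups decide.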